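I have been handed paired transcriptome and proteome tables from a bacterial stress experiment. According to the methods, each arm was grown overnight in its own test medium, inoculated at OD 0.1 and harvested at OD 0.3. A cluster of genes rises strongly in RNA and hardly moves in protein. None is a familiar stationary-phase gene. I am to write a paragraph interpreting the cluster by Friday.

First I need to know how old this protein is. The inherited fraction is f = 0.1/0.3, or a third, whereas the RNA reflects only the last few minutes.

Could the control have started with these proteins? Its overnight might have accumulated metabolites that induce the same genes, while the treated overnight destroyed the stressor and relaxed. That would reverse the expected difference, so matched media give me no protection. Nor does the gene list, since a specific metabolite can induce genes outside the general stress response.

I will look for abundant protein alongside scarce mRNA in the controls. Above all, I need both inocula measured relative to steadily growing controls, giving T for treated and C for untreated. For a stable protein and constant mRNA ratio r, I expect a protein ratio of [fT + (1 − f)r] / [fC + (1 − f)]. If that cannot explain the gap, post-transcriptional regulation gains ground.

This is only a suspicion, so I will also request a harvest after more dilution. For Friday I will write: "Transcripts were induced without a detectable protein difference after 1.6 doublings, plausibly because of inoculum carryover."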